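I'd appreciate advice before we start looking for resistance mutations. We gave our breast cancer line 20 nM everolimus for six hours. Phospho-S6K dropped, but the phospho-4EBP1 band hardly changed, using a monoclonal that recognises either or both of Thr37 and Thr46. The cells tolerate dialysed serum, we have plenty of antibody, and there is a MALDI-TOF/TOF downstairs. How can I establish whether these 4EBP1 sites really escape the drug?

First measure the singly and doubly phosphorylated forms separately. Your band combines them, approximately as follows:

Band fold change = f × single fold change + (1 − f) × double fold change

Here f is the single form's share of baseline signal. If f were one third, doubling the single form and halving the double would leave the band unchanged. Evidence for such masking is limited, so test it in your line.

1. Pick a protease that spares the epitope and keeps both sites together. List the expected masses, including missed cleavages, adding 79.97 Da per phosphate.
2. Grow light and Lys8/Arg10 SILAC cultures. Give the light cells vehicle and the heavy cells everolimus, then combine equal amounts of lysate protein.
3. Take 100–200 µg through denaturation, reduction, alkylation, digestion and C18 desalting.
4. Couple your Western antibody covalently to magnetic beads and capture overnight at 4°C. On separate beads, capture an unmodified 4EBP1 peptide to track abundance.
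5. Rinse with PBS, 10 mM ammonium bicarbonate and water. Begin with buffered 1 M KCl if background is troublesome.
6. Elute into small MALDI spots with CHCA in 50% acetonitrile and 0.4% trifluoroacetic acid. Verify identities by reflector mode or MS/MS, and quantify in linear mode for sensitivity.
7. Match each light peak to its heavy partner, allowing 8 Da per lysine and 10 Da per arginine.
8. Calculate heavy/light for each form, divide by the unmodified peptide's heavy/light, and report both values.

A label swap should invert the raw ratios, and missed-cleavage versions should agree. Run replicate captures, since technical variation can reach about a quarter. Your S6K blot already shows pathway inhibition.

A clear fall in the double form means these sites respond despite the steady band. Locating the single form's phosphate requires MS/MS, and relative peak heights will not give occupancy.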